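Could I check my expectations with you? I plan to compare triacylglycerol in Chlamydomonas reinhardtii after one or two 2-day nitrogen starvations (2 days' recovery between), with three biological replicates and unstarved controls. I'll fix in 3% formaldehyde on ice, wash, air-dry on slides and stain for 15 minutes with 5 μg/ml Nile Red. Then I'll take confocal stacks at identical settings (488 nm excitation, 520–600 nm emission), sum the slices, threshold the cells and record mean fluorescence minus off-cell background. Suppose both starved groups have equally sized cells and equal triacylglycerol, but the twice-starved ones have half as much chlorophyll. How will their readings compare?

Nile Red emits yellow-gold, around 570–590 nm, in neutral lipid droplets, and shifts towards red, with weaker fluorescence, in polar membranes. Your window therefore favours triacylglycerol. Off-cell subtraction won't remove the cells' own fluorescence, so could the chlorophyll difference appear in the reading? Chlorophyll is certainly excited at 488 nm, but it emits at about 680 nm and contributes almost nothing below 600 nm.

Paler cells probably also have less thylakoid membrane to take up dye, and the tail of that emission does reach your window. To matter, though, it would have to rival the droplet signal, which is unlikely after two days without nitrogen, when droplets are abundant and thylakoids are already reduced. Less pigment also means slightly less absorption of the excitation light, a small effect across one cell that pushes the other way.

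So I'd expect the two starved groups to read about the same, with both well above the unstarved controls. Halving the chlorophyll shouldn't make the twice-starved cells look appreciably leaner or fatter.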